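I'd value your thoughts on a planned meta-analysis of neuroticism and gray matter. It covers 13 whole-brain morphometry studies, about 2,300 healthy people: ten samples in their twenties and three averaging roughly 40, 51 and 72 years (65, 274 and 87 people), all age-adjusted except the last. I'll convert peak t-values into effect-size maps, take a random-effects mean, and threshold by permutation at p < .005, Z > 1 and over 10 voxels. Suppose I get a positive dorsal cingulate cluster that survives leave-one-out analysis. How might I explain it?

The most reasonable reading is that people higher in neuroticism have, on average, slightly more dorsal cingulate gray matter. This region contributes to error monitoring, threat appraisal and the distress of pain, which fits a trait marked by worry and sensitivity to negative events.

You might wonder about age, since gray matter and neuroticism both tend to decline over adulthood, which could create a positive correlation. However, you are pooling associations calculated within each study, so age differences between samples cannot generate one, and twelve of the thirteen already adjust for age. The exception holds only 87 people, about 4% of the total, and your cluster survives its removal. Age is therefore an unlikely explanation, although the finding mainly describes young adults.

You could propose that this anatomy predisposes people to heightened vigilance, that years of worry and effortful emotion regulation shape it, or that both share developmental origins. Cross-sectional data cannot separate these accounts, and morphometry does not measure activity, so present the functional link as a hypothesis.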